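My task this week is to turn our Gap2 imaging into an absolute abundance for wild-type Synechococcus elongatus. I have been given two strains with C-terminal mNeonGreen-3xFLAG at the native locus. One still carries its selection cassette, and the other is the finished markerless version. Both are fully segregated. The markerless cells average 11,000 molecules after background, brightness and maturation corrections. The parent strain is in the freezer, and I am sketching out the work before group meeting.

First I need to choose the strain. A retained cassette tends to make cells brighter, so I will count only the markerless one.

Next comes the largest adjustment. I have a count of the fusion, and I was asked about the untagged enzyme. The native promoter makes it tempting to equate them, but in this cyanobacterium I should expect this tag to cost about half the protein. A central role in carbon fixation gives no protection. None of our fluorescence corrections addresses this, since the molecules really are missing. Degradation might explain it, but that is unproven.

So I will calculate wild-type copies as tagged copies / r, with r being the tagged-to-wild-type ratio. For group meeting, that is 11,000 / 0.5, or about 22,000. Gap2 is not Sec-exported and segregation is complete, but I must confirm normal localization and cell shape before using that default. I will also say that nobody knows how widely it holds, and that no loss remains possible.

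For publication I want our own r. I will revive the parent, grow four cultures of it beside four of the tagged strain, and submit whole-cell lysates for mass spectrometry. Only native Gap2 peptides common to both strains will enter the ratio.

What do I normalize to? Phosphoribulokinase would be a bad choice, because it shares a complex with Gap2 and could fall with it, hiding the loss. I will use the bulk proteome and inspect the partners separately. I should not assume that this strain has wild-type flux, either.

Two checks remain. A western blot will show whether free fluorophore is padding the count. Then I will look for absolute measurements from untagged cells grown like ours and calculate the ratio to my corrected value. A correlation across proteins would not help, since it survives a shared twofold loss.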